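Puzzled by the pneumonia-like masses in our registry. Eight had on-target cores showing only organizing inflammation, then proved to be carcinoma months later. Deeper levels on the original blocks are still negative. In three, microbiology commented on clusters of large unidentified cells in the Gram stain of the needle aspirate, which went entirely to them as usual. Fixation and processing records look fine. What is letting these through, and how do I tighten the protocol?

The likeliest gap is that the tumour cells are in the aspirate, which never reaches cytology. Those large clustered cells may well have been carcinoma, though a Gram stain can't distinguish them reliably from macrophages or reactive pneumocytes. Pneumonia-like cancers, especially mucinous adenocarcinoma, can lie patchily among organizing inflammation and shed cells into the airspaces, so an aspirate may collect what a core misses.

To check, ask microbiology for any surviving slides from all eight and have a cytopathologist compare them with the eventual tumours. Malignant cells would confirm the gap, although negative slides wouldn't exclude it. Ask soon, as Gram slides are often discarded quickly.

From now on, split every aspirate, even when the cores look adequate. Take the cores first, then attach a 10 mL syringe to the introducer and aspirate before withdrawing. Keep a sterile portion for bacterial, fungal and mycobacterial culture, plus tuberculosis PCR where plausible, make two smears, and put the rest in formalin for a cell block. If there is too little, make another 22G pass. Put cytology in the default order set, and have microbiology refer any unidentified cells to pathology. Count malignancy in either specimen as positive. The gain is less certain in ground-glass lesions, so record core and cell block results separately to see what it adds.

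The second cause, which probably contributes, is sampling the reaction around the tumour or the obstructed lung beyond it. Compare the needle positions with where the cancer later appeared. Take three or four cores across at least two regions, using contrast CT to choose them, and add bronchoscopy if an airway is narrowed. PET is less helpful here because inflammation can be avid and mucinous tumour faint. Less likely, given the negative levels, is that bland mucinous cells were overlooked, which a thoracic pathologist's second read should settle.

Finally, treat organizing inflammation in a mass as a provisional result, even with a negative cell block or a positive culture, since cancer and infection can coexist. Repeat the CT at six to eight weeks, and rebiopsy anything that isn't clearly resolving, sooner if suspicion is high. Use surgical biopsy if the second attempt is still discordant. I would also review other registry patients with this result and no documented resolution now, since some may have an undiagnosed cancer.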